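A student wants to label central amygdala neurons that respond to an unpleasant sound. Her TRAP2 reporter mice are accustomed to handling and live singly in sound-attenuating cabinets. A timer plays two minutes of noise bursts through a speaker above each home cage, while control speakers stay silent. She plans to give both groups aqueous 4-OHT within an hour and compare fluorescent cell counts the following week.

1. When is postponing 4-OHT to about five hours useful?

It helps when delivering a stimulus briefly activates the target region and the stimulus itself acts much longer, as with injected formalin. Waiting lets the handling and needle response fade.

2. Does that apply here?

No. The sound arrives without anyone touching the mice, so there is no delivery response to outwait. Both groups share the 4-OHT injection at any delay.

3. How should she proceed?

She should dose as planned and compare with the silent controls. Waiting five hours could miss the brief sound response.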